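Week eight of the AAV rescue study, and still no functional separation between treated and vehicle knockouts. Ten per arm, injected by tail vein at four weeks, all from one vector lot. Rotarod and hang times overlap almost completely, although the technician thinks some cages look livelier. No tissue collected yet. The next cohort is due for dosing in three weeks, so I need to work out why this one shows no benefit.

First establish whether the vector reached the tissue and expressed, since poor delivery or a weak lot is my leading suspicion.

1. Today, check dosing records and genotypes, and have the technician identify the livelier cages blind. A match with injection day or mislabelled treatment could explain the overlap.
2. Compare vehicle knockouts with wild types. Without a clear deficit, these tests cannot show rescue. On a grid, impaired mice can last by keeping still, hooking hind paws and wrapping tails. Film this, and if they compensate or most reach the cutoff, try a 3 mm rod, where they must lift their hindquarters and travel.
3. This week, collect target tissue and liver from three treated mice and one or two controls for vector genomes and protein. Low genomes throughout suggest failed injections or low dose, liver alone suggests poor targeting, and genomes without protein implicate the cassette.
4. Retitre a retained aliquot in parallel.

If expression is strong and widespread, consider earlier dosing and a more sensitive endpoint. Postpone the next cohort until expression is confirmed.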